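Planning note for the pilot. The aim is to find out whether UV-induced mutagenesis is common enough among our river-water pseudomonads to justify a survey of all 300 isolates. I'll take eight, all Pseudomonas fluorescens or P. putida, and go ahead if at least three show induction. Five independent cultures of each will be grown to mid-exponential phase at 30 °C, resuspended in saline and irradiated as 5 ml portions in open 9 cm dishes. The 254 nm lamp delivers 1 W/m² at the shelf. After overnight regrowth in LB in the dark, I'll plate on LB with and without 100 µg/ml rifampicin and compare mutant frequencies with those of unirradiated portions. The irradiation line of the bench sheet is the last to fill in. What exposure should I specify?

At 1 W/m², each second delivers 1 J/m², so we could simply borrow a familiar E. coli dose, say 50 J/m², and write 50 seconds. Let's see whether that would transfer. Our 5 ml spreads to a layer about 0.8 mm deep, saline barely absorbs at 254 nm and the lids are off, so shielding should be modest at this cell density. Dark regrowth prevents photoreactivation and lets mutations become expressed. Rifampicin resistance works as a marker in pseudomonads, and our unirradiated portions account for differing backgrounds.

What we can't carry over is the amount of killing. Those familiar doses were chosen for repair-proficient laboratory E. coli. P. fluorescens and P. putida are often considerably more sensitive, and wild isolates vary, partly because some carry plasmid genes such as rulAB that provide both UV tolerance and mutagenesis. We have no survival data for our eight.

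Would overkilling matter if the cultures grow back anyway? Suppose we irradiate 500 million cells and induce one resistant mutant per million survivors, both illustrative figures. At 10% survival we carry about 50 mutants into regrowth. At 0.01% survival we have only 50,000 survivors, and most cultures contain no induced mutant at all. They could still be turbid by morning, so we would score an inducible isolate as negative without seeing anything wrong. Guessing very low has its own risk, because a tolerant isolate might show too little induction to detect. With the survey resting on three positives out of eight, either error could change our decision.

We should therefore spend a day or two on a survival curve for each isolate, using the same growth stage, density and dishes. We'll expose portions for 0, 5, 10, 20, 40 and 80 seconds, plate dilutions immediately and incubate them in the dark. On the bench sheet we'll write, "Expose for the time giving about 10% survival for this isolate," followed by the eight measured times. I'd expect many to fall around 10 to 30 seconds, but that is only an estimate. I'm confident that setting the exposure by measured survival gives us the fairer test.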